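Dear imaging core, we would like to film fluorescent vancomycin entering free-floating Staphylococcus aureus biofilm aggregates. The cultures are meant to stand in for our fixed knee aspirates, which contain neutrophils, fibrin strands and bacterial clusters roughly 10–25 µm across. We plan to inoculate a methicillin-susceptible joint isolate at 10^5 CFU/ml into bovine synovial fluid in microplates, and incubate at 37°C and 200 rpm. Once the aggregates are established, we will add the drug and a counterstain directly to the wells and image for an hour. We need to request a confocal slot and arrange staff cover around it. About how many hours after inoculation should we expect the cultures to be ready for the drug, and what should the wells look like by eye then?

Your aspirates set the target, so begin with what a cluster of 10–25 µm contains. With cells about a micrometer wide and some space for matrix, it holds a few hundred to a few thousand bacteria. Such a cluster is too small to distinguish by eye.

Synovial fluid can clump S. aureus within minutes, as the bacteria bind fibrinogen and other host proteins. That might suggest almost immediate imaging, but rapid clumping needs frequent collisions. At 10^5 CFU/ml, cells start roughly 200 µm apart, so early enlargement should depend mainly on division, with daughters staying attached.

Allow about an hour of lag and assume a doubling every forty to sixty minutes. Six hours then gives five to seven or so doublings, or roughly thirty to two hundred cells per founder. As these small groups grow, shaking should bring them together, and a few mergers would put them in your range, though results differ between labs on how quickly aggregates reach this size or become visible. Fluid batch and isolate will shift that timing, although methicillin susceptibility itself tells us little about it.

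Would the customary overnight incubation be safer? Your wells have no neutrophils to restrain growth, and orbital shaking tends to gather sticky material together. By morning, I would expect much larger masses, possibly one visible clump per well. That might look reassuringly like biofilm, but diffusion time rises with the square of distance, so a clump ten times wider could take about a hundred times longer to fill. Your film would then represent the aspirates poorly.

Plan to add the drug about six hours after inoculation, and book the confocal and staff from hours five to eight. Expect the wells to look almost like uninoculated fluid, at most faintly hazy, with no obvious clump. Check a spare well under the microscope at hour five to judge when to start within that slot. I am fairly confident about the appearance and same-day timing, though the estimate could be off by a couple of hours.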